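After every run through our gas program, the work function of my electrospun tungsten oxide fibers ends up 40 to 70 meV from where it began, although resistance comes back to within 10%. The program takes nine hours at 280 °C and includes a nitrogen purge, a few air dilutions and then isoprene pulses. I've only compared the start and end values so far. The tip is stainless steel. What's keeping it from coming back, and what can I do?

My best bet is drift of the steel tip, since a 10% resistance change corresponds to only about 5 meV of band bending. Plot the whole CPD trace and compare the air segments to see when the offset appears.

1. Steady drift suggests the tip is warming or oxidizing, or the fibers are still settling. Settle both overnight in position, check with nine hours of air alone, and switch to gold if it persists.
2. Steps after isoprene suggest adsorbed residues. Clean in air at about 350 °C, staying below your calcination temperature, and shorten the pulses.
3. A step after nitrogen suggests slow reoxidation or lost hydroxyls. Shorten the purge, match the gases' humidity and extend recovery.

If some drift remains, measure each pulse against the air baselines on either side.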